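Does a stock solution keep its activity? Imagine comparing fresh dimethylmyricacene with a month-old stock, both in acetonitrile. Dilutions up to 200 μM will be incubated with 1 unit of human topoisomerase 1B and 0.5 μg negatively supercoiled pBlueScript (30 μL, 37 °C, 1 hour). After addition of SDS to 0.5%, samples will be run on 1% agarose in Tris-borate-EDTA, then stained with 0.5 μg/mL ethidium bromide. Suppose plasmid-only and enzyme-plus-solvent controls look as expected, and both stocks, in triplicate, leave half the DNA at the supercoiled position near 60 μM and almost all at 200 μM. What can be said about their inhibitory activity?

The two stocks have the same inhibitory activity within the precision of the assay, with an apparent IC50 near 60 μM and almost complete inhibition at 200 μM.

Topoisomerase 1B converts fast-running supercoiled plasmid into slower, relaxed forms, so DNA remaining at the supercoiled position measures inhibition. Could the compound instead put relaxed DNA there by binding it? That would require extensive unwinding of the helix, as an intercalator produces, either during the reaction or in the gel. Dimethylmyricacene is a cyclic diarylheptanoid derivative without the flat, fused, often cationic ring system of typical intercalators, making this unlikely. A small, reversibly bound molecule should also separate from the plasmid in SDS and during electrophoresis, and ethidium is added too late to affect migration.

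The controls show that the plasmid starts supercoiled and that the enzyme works in the solvent. Had the old stock lost half its activity, its midpoint would have moved to roughly 120 μM. With no such shift in triplicate, a month of storage under these conditions has caused no detectable loss.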